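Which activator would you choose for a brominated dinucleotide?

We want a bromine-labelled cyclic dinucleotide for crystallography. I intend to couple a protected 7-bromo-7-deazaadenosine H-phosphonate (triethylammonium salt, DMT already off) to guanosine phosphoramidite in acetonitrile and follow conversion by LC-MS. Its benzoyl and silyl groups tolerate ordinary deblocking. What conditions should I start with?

Most people would simply add pyridinium trifluoroacetate, but the corresponding 7-iodo salt couples poorly that way, and ethylthiotetrazole does not rescue it. Dichloroacetic acid/pyridine pretreatment does. That benefit is not established for your bromide, but the step is cheap and your protecting groups can take it, so include it.

Stir the salt in dichloromethane (12 mL/mmol) with water (10 equivalents) and 6% dichloroacetic acid in dichloromethane (about 9 equivalents) for 10 minutes. Add pyridine (about 18 equivalents), concentrate, and dry by three anhydrous acetonitrile co-evaporations. Redissolve the unwashed material in dry acetonitrile and add 1.3 equivalents of amidite without activator.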